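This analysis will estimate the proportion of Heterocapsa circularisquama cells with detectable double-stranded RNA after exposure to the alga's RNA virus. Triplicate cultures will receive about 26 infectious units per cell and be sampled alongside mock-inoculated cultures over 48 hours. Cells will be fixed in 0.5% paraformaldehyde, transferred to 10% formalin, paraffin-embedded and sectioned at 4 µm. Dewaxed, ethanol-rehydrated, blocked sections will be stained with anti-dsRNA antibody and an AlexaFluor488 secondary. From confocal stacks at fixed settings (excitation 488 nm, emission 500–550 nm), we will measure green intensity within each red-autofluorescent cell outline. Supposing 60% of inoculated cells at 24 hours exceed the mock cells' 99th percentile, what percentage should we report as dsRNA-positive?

Dinoflagellates can fluoresce green on their own, and aldehyde fixation adds to that background in the 500–550 nm window. The mock cells, however, undergo the same fixation, embedding, staining and imaging, so their 99th percentile already includes ordinary autofluorescence, nonspecific antibody binding and any endogenous dsRNA. Chlorophyll emits mainly near 680 nm, well outside the window. A background bright enough to swamp the antibody would leave the two distributions largely overlapping, which is not what 60% above threshold shows. Weakly stained cells may be missed, but these fall outside the stated measure of detectable dsRNA.

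Infection itself might increase green autofluorescence as cells deteriorate, and the mocks would not control for that. To explain the result, it would have to lift most inoculated cells above nearly all mock cells, and persist through solvent processing that extracts much of the pigment. Replication of this RNA virus, which generates dsRNA intermediates, is a much likelier explanation at 24 hours after such a high dose. An inoculated section stained without primary antibody would confirm this cheaply.

A 4 µm section also samples only part of a cell roughly 20 µm long, so it could miss a localised replication site. That would matter most early, when foci are few and small, and less once viral material occupies much of the cytoplasm. It makes the figure somewhat conservative for whole cells without providing a basis for numerical correction.

Report about 60% as dsRNA-positive at 24 hours, defined as sectioned cell profiles exceeding the mock 99th percentile, with the spread across the three cultures. Allowing for the expected 1% false positives gives (60 − 1)/99, or 59.6%, which changes nothing. The figure describes detectable dsRNA among the cells recovered at that time, and need not equal the proportion ever infected.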